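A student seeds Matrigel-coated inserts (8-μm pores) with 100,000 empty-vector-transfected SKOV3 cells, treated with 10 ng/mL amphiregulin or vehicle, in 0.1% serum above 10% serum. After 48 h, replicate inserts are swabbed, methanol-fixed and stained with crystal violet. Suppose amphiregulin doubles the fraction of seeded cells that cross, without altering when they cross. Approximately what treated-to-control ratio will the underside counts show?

Your underside count is the number of cells that cross, multiplied by their subsequent growth and the fraction retained through staining. Cells left above are swabbed away, and SKOV3 cells adhere well, so losses into the lower well or during fixation should be small and proportionally similar in both arms.

The main way the ratio could shift is if amphiregulin also speeds division. Cells can certainly divide within 48 hours, but crossing times are the same, so only a difference in growth rate matters. Turning twofold into threefold would take about 0.6 extra doublings, a lot for cells that manage roughly one or two in the whole assay and spend part of it crossing Matrigel. Once underneath, both groups have 10% serum, to which a modest dose of this relatively weak EGFR ligand should add little. Above the membrane, serum is low and the cells are crowded, which limits expansion there.

Crowding underneath could compress the ratio, but that requires a nearly confluent layer. Usually only a small fraction crosses Matrigel, and confluence would be obvious on staining.

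You should expect a treated-to-control ratio of about 2, with growth and losses common to both arms largely cancelling.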